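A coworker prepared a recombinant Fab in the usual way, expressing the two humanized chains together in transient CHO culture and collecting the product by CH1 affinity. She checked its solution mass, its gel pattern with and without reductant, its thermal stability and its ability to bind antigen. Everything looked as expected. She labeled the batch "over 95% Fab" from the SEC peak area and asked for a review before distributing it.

The peak area shows that the protein is uniform in size, but the label claims that it is uniform in composition. Chain pairing has not been measured.

Ordinarily, BiP prevents secretion of a heavy chain that lacks its partner. With some sequences, however, the Fd (VH-CH1) chains join each other and are exported efficiently during co-expression. This disulfide-bonded homodimer sticks to CH1 resin, weighs roughly 50 kDa, reduces to 25 kDa chains and melts like Fab. Genuine Fab in a mixture supplies the binding signal. The label could therefore substantially overstate purity and active concentration, and should read "Fab, Fd homodimer or a mixture" pending the following work.

The priority is intact LC-MS of unreduced material. She should predict masses for Fd–light, Fd–Fd and light–light by adding the chain masses, removing 2 Da for each disulfide and including any modifications, then inspect the spectrum for all three. Merely detecting both chains in a reduced sample would leave the question open.

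Next, she should put a heavy-chain-only transfection through the same purification. A substantial yield of clean dimer marks the sequence as susceptible and provides reference material. It says nothing quantitative about the original batch, but it is more informative than CDR3 length or charge, which cannot clear a sequence.

To put a number on the batch, she should resolve its reduced chains and obtain their calibrated molar ratio, R = Fd/light. Each Fab contributes one of each chain and each homodimer contributes two Fd chains, so the dimer fraction is (R−1)/(R+1), assuming no other species.

If dimer turns up, the simplest response is more light-chain DNA, with a fivefold excess as a starting point rather than a guarantee. Capturing through the light chain is logical but unproven. Changing interface residues in heavy-chain CDR2 or CDR3 can also suppress dimer while retaining binding. Any revised preparation needs a fresh intact mass and binding test before distribution.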